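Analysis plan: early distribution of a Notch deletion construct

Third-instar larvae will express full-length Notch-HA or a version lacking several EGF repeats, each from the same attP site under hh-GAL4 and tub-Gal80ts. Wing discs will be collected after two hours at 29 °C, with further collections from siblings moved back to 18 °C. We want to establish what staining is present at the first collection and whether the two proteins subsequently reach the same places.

We will treat the first collection as informative, because two hours of induction can already produce detectable protein in single, widely spaced posterior cells. The unit of observation will therefore be the labelled cell, grouped by disc. Compartment averages could make these discs appear empty.

Cells will be located at high magnification in stacks spanning the epithelium, with anterior tissue defining background. We expect perinuclear puncta and will test their endoplasmic reticulum identity with Calnexin, since appearance alone could suggest endosomes. Induction will be shortened if labelled cells touch and prolonged if none are found.

This starting state allows a pulse-chase within isolated cells. At 18 °C, we will score Golgi localisation at one hour with Golgin84, apical membrane at two hours against endogenously tagged Notch, and endosomes and nuclei at four hours with Rab5, Rab7 and a DNA stain.

The expected timings have only qualitative support, so the full-length protein must show this order before we interpret the deletion. We will report clear blocks, without claiming equal rates from similar images.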